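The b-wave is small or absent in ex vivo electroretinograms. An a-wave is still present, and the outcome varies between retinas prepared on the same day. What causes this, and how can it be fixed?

The likeliest cause is damage or oxygen shortage during preparation. Transmission to ON bipolar cells fails well before the photoreceptor response does, and variation within a day points to handling more than to the shared solution. Enucleate immediately, open both eyes into gassed medium, and dissect under infrared or very dim red light, touching only the edges. If the second retina is usually worse, storage is the culprit, so keep it as a gassed eyecup in the dark at room temperature.

Next, check conditions in the chamber, where bubbles or uneven flow can starve one preparation. For mammalian retina, use bicarbonate-buffered Ames at about 5 ml/min, pH 7.4 and 35 to 37 °C measured at the tissue, and allow 30 minutes to settle. A b-wave that grows with faster flow implicates perfusion. If both waves are small, look for a poor seal around the tissue.

The b-wave can also be masked by the negative slow PIII from Müller cells. Adding 50 to 100 µM barium chloride removes this and quickly reveals a hidden b-wave, although it can precipitate with sulphate.

If none of this helps, use fresh medium and clean tubing, as traces of L-AP4 or aspartate from earlier experiments suppress the b-wave. A normal in vivo recording will then rule out the animals themselves.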